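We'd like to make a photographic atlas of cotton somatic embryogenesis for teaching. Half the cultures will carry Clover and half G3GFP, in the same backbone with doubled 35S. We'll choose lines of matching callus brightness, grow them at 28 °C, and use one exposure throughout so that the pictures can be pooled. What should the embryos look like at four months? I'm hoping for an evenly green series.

You are matching two labels at the start of development and counting on the match to persist. Equal brightness in one cell type doesn't establish equal brightness in its descendants, because even closely related reporters can fare differently during differentiation. When their images are pooled, a difference between labels can pass for a difference between specimens.

In your atlas, callus supplies the match and embryos are where it could break. Students might take the fainter ones to be unhealthy, or learn that the promoter shuts down in some embryos.

I'd expect two groups: strongly green Clover embryos and pale G3GFP ones. That is how these proteins behave in cotton despite similar callus signals and a shared vector, and sfGFP stays bright as Clover does. Doubled 35S is quite able to light up four-month somatic embryos. I can't tell you why G3GFP fades or by how much, since the evidence is qualitative and limited to one cultivar.

Make the atlas with Clover alone, or replace G3GFP with sfGFP. Before pooling any two variants, photograph several independent lines of each as callus, embryos of the same stage and regenerated organs. Keep your single exposure, subtract empty-vector background, and work out the brightness ratio at each stage. If one variant consistently falls behind after differentiation, leave it out of the series.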